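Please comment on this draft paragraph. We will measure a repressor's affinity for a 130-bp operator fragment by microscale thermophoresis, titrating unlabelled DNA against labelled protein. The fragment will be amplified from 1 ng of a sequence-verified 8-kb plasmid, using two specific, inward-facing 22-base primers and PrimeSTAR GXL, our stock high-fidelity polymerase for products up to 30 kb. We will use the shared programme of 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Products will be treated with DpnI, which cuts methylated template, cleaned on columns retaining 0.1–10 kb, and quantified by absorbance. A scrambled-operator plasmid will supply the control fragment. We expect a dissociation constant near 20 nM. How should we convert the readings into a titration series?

Converting absorbance to molarity assumes that nearly all the DNA is the 130-bp fragment. At about 650 g/mol per base pair, 1 ng/µL would then equal 11.8 nM. The conversion is only as good as that assumption.

Leftover plasmid is negligible, since only 1 ng goes in and DpnI cuts it. Free primers and nucleotides should mostly pass through the column, and specific primers on a verified template make mispriming unlikely.

The extension time is more troubling. A short PCR normally yields a short product because templates soon end at the primer sites. Here the template is circular, and a fast, long-range polymerase has two minutes per cycle, which may let it travel around all 8 kb. Linear accumulation alone would give only tens of nanograms. However, opposing full-length strands can anneal and extend one another, producing a plasmid-length molecule with the target at both ends. Such molecules could be copied further or seed longer products, particularly in late cycles.

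How much would form is uncertain, but nothing downstream would remove or reveal it. New DNA is unmethylated and survives DpnI, an 8-kb product lies within the column's range, and the 130-bp fragment sits near its lower limit, where recovery may be poorer. Absorbance counts both alike. If half the mass were long DNA, the operator concentration would be overstated almost twofold, and a true 20 nM constant could appear near 40 nM. Long DNA would also add nonspecific sites and alter thermophoresis. The scrambled control could carry the same contaminant without exposing it.

The readings should therefore not be converted from the shared programme as drafted. Both fragments should be amplified with the extension cut to about 10 seconds, and the cleaned products run on a gel covering 100 bp to above 10 kb, with the short band excised if anything larger appears. Once a single band is confirmed, 11.8 nM per ng/µL applies, and sixteen twofold dilutions from a final 2 µM, about 170 ng/µL, against roughly 5 nM labelled protein should bracket the expected affinity.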